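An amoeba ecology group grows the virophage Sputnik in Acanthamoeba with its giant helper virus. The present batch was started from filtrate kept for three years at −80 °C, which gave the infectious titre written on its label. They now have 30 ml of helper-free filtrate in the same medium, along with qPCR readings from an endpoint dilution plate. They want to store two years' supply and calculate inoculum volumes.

Divide the filtrate into single-use aliquots and freeze them at −80 °C, exactly as before.

Freezing is a concern for the mavirus-like virophages of Cafeteria, whose free particles reportedly lose infectivity. Those are archived by letting them integrate into host cells, freezing carrier clones, and later inducing them with giant virus. Here, however, the parent stock kept its titre for three years in the same medium, so ordinary storage is appropriate.

The inoculum calculation follows from how a well becomes positive.

1. Let the stock contain T infectious units per ml. A well receiving v ml at dilution d, expressed as a fraction, gets an average of m = Tvd units.
2. Particles enter wells independently, so their numbers follow a Poisson distribution. The probability of receiving none is e^(−m).
3. With amoebae and enough helper in every well, an infectious unit multiplies. Score a well as positive only if virophage DNA rises clearly above the input, since inactive particles also contain DNA. Wells given only amoebae and helper must remain negative.
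4. Choose a dilution with both positive and negative wells, and call the negative fraction f. Setting f = e^(−Tvd) gives T = −ln(f)/(vd). If half the wells are negative, for example, each received about 0.7 units on average.
5. Thaw one new aliquot and titrate it in the same way. Label the batch with this value, because it describes the material that experiments will receive.
6. Infecting N cells at a multiplicity of M requires MN units, so the inoculum volume is V = MN/T.

Check that there are enough tubes for the planned experiments, with some spare, and discard leftovers after thawing. An occasional repeat titration will show whether the volume needs adjusting.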